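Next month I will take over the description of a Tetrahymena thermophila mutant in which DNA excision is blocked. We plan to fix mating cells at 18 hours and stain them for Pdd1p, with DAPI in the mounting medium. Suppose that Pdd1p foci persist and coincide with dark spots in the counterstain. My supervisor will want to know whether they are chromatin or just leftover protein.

I cannot call them leftover protein from that image. In wild-type cells at 14–16 hours, Pdd1p bodies have DNA in them and react strongly with an anti-DNA antibody, yet DAPI stains them poorly. Whether this also holds when excision is blocked is unproven, so the antibody is my starting point and I need to check it in the mutant.

I will stain mutant cells alongside a 14-hour wild-type reference, selecting foci by Pdd1p. Each strain gets a DNase slide and a slide lacking the anti-DNA antibody. Any signal surviving those controls must be sorted out before I attribute anything to DNA.

The antibody might favor DNA that has been cut or exposed, which matters in a strain that cannot excise. A weak result would therefore not prove that the foci are empty. I will also hybridize Cy3-labeled Tlr1 probe and then stain Pdd1p to look for that element directly.

I will present the intensities as relative staining, and describe the foci as containing DNA if the controlled antibody signal or Tlr1 lies within them.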